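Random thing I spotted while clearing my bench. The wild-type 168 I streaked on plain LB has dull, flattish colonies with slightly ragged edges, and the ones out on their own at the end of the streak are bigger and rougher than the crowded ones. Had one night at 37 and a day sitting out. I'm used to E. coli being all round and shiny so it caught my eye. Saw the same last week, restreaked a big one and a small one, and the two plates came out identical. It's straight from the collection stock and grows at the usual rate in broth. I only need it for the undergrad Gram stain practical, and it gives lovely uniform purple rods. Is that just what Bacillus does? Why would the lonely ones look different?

Yes, that's just what Bacillus does. Dull, flattish colonies with slightly ragged edges are normal for 168 on LB. Your restreak was the right check, too: big and small colonies giving identical plates shows that the difference comes from where they grew.

The lonely ones stand out for a couple of reasons:

- They have more food. Crowded colonies compete for nutrients and stop growing early, while isolated ones draw on a wide patch of agar and keep expanding, including during their day on the bench.
- Bigger colonies develop more texture. B. subtilis tends to grow in chains and makes a matrix of polysaccharide and protein, so the edges get more ragged and the surface rougher as it spreads. Lab E. coli on LB generally does much less of this, hence the smooth, shiny look.

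Go ahead and use it for the practical. Streak a fresh plate the afternoon before, so the students get growth that is about 16 to 18 hours old. Older Bacillus cultures can stain patchily pink and contain spores that show up as unstained gaps, which confuses beginners. If you'd like to show them spores, though, keep the plate you just found for a few more days.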